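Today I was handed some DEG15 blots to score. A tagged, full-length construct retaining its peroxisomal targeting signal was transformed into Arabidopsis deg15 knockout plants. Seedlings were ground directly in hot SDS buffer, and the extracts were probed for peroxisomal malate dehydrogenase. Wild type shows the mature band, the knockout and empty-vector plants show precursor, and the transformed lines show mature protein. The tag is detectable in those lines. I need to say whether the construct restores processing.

Is mature malate dehydrogenase enough to go on? It would be weak evidence if someone had mixed the precursor with purified protease in a tube. There, its susceptible junction can be cut by unrelated enzymes or by DEG15 acting as a general protease, and I would need thiolase and citrate synthase processing before believing the result.

These proteins were processed in living seedlings, however, and the extracts were denatured at once. In the plant, maturation of malate dehydrogenase depends on DEG15. The knockout and empty-vector lanes confirm that the other proteases present leave the precursor uncut. I can read the blots in the ordinary way.

I will check loading and exposure, measure both bands in each lane, and calculate the mature signal divided by the sum of mature and precursor signals. Then I will compare each line with wild type and the empty-vector control. The tag blot already shows that the introduced protein accumulates. My report will say that the construct restores processing, with the mature fraction given for each line.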